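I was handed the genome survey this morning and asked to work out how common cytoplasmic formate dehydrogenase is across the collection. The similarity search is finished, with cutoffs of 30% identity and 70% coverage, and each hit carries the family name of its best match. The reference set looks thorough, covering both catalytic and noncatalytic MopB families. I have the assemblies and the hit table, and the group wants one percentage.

My instinct is to inspect only the weak matches, but that would fail. Complex I NuoG can score well as formate dehydrogenase despite having its own references, since scores barely register a missing metal ligand. I need to align every hit with both families, translating through selenocysteine codons, and find the ligand column from a known structure. Only cysteine or selenocysteine there earns a place in my count. Clear absences go out, and uncertain cases stay unresolved. I will report carriers over genomes surveyed, with and without unresolved cases. Meanwhile, I will call these formate dehydrogenase-like homologs.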